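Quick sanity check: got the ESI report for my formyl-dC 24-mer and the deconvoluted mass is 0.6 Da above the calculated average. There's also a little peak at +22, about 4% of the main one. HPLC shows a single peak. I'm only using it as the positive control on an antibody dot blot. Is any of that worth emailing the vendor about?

No, that's a normal report. A 24-mer weighs roughly 7,400 Da, so 0.6 Da is about 0.008%, within the usual 0.01 to 0.02% for routine oligo ESI. The +22 peak is a sodium adduct, with one sodium replacing a proton, and 4% is unremarkable. A missing formyl group would put you 28 Da low. With a single HPLC peak as well, I'd go ahead and use it.

For the first blot, spot a dilution series from about 10 pmol down to 10 fmol, since a synthetic control is far richer in 5fC than genomic DNA and can easily saturate the exposure. Use positively charged nylon and UV crosslink it, because short oligos wash off easily. If you have an unmodified oligo, spot the same amounts alongside to show the antibody's background.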